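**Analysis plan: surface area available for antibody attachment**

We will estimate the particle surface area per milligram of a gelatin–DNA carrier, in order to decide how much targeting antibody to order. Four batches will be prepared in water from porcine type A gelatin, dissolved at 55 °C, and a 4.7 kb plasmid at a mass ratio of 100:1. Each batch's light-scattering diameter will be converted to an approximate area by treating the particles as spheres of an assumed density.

The customary shortcut of adding plasmid to freshly dissolved, hot gelatin would undermine this estimate. In this system, 55 °C mixing more than doubles the diameter relative to 37 °C or room temperature. At a fixed assumed density, that cuts the calculated area by over half, and the much broader distribution makes a single diameter a poor summary.

Gelatin will therefore be cooled to 37 °C before receiving plasmid at the same temperature, followed by one minute of maximum-speed vortexing. We will base the order on those batches, using area per mass = 6/(density × diameter).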